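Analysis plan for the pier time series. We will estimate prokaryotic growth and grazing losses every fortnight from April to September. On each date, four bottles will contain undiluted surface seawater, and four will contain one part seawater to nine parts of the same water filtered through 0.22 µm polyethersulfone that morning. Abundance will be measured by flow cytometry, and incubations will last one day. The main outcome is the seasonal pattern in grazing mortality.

Assuming that diluted bottles start at 10% would overstate their growth by about 0.7 per day and exaggerate grazing. Roughly a tenth of prokaryotes pass the filter, forming a smaller-celled, taxonomically different subset. We therefore expect a starting fraction of 0.1 + 0.9f, or 21% at our default passage fraction of f = 0.12. Because that default is only approximate, we will measure f on every date as filtrate count divided by whole-water count. Growth, ln(Nₜ/N₀)/t, will use each bottle's measured initial count. Grazing will equal diluted minus undiluted growth, divided by 0.9.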